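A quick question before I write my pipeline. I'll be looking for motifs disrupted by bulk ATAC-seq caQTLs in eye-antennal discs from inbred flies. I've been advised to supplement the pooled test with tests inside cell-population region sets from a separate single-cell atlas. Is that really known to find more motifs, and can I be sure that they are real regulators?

Yes, it finds more in this tissue: dozens of additional motifs, though that has not been shown for every fly panel. Hits in the expected cells probably reflect regulators there, but confirming one takes binding or perturbation work.

Build the sets from the atlas's co-accessibility topics, and confine both caQTLs and control SNPs to each. Use Fisher's exact test to compare how often they change Cluster-Buster scores by more than 3, up or down, and correct across the whole grid of motifs and sets. Put both tests in your pipeline and label the extras as candidates.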